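Two peaks, half a cycle apart, often appear in the firing of a thalamic neuron when alternating current is applied to the cerebellum. The usual score for rhythmic firing treats each spike as an arrow on a clock face. Opposite arrows cancel, and a tightly driven cell looks indifferent.

Cell biologists meet a gentler version. In the lining of blood vessels, the protein DLC1 blocks activation of a molecular switch, Rho, at the cell's underside. Grind up the whole cell, and active Rho from elsewhere swamps the deficit. Both measurements erase an effect by combining parts that behave differently.

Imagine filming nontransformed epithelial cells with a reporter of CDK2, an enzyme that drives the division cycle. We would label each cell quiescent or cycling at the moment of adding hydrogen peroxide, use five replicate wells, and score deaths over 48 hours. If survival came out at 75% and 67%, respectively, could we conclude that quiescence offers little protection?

We could say only that the starting state is a weak predictor. The 67% summarises cells that need not have stayed alike, and stress is known to push many cycling cells into quiescence, improving their survival. These converters mask the deaths of their neighbours, as Rho elsewhere masks the loss underneath. If four fifths converted and survived at 75%, the rest would be surviving at just 35%.

Unlike the neuron's peaks, these groups dilute rather than cancel, and no rescoring of the starting labels will recover them. Keep reading CDK2 for the full 48 hours. Draw three survival curves, for lineages that were already quiescent, that converted, and that kept cycling. Since converting requires staying alive, also classify living cells once most conversions are over and compare only later deaths. Finally, see whether cells lacking p21, and hence spontaneous quiescence, lose more to peroxide relative to their untreated controls.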